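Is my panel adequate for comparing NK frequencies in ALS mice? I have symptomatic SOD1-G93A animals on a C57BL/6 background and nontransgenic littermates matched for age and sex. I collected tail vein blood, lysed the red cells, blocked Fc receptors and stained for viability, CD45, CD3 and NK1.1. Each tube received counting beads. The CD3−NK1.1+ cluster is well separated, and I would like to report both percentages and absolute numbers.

Yes, the standard gate suits this experiment.

It becomes unreliable in diseased spinal cord, where microglia and macrophages can express NK1.1 and be counted as NK cells. Findings on that differ among labs, so check it with lineage markers if you ever collect cord. Your samples, however, are blood. They contain no microglia or cord macrophages, and the problem has not been shown in the circulation. The genotype alone is no reason to rebuild your panel.

1. Check compensation with single-stained controls, and remove any stretches of unstable flow using the time parameter.
2. Select single, live CD45+ cells, then draw your normal lymphocyte gate on forward and side scatter. Leave enough room for NK cells, which are slightly larger and more granular than resting T cells.
3. Plot CD3 against NK1.1 and set the boundary with a fluorescence-minus-one control. Apply the same strategy to both genotypes, ideally with the labels hidden.
4. Count CD3−NK1.1+ events as NK cells. Keep CD3+NK1.1+ events separate as presumptive NKT cells.
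5. Calculate the percentage as 100 times NK events divided by live CD45+ events.
6. Calculate cells per microliter as (NK events ÷ bead events) × (beads added ÷ microliters of blood stained). Washing can lose cells, so this comparison assumes that all tubes were handled alike.
7. Compare the groups with one value per mouse, accounting for sex and litter where your design allows. Give the difference with its confidence interval.

Show both measures, because a rise in neutrophils can lower the NK percentage while the NK concentration stays unchanged. Describe the result as circulating NK cells and state the gate in your methods. It will tell you about the blood, while entry into the nervous system would need its own measurement.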